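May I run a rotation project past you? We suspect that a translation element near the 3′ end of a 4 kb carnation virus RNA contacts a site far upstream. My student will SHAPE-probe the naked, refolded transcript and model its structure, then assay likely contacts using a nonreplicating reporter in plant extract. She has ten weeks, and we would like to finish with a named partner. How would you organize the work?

Have her build the shortlist from two models. In refolded, protein-free tomato bushy stunt virus RNA, SHAPE-guided modeling leaves out some functional distant contacts even when suboptimal structures are included. One reason is that some of them are largely unformed in the probed material. Allow for the same possibility in your virus.

Once probing is done, she should fold with the reactivities (slope 2.6, intercept −0.8 kcal/mol) and again without them, using otherwise equal settings and no limit on pairing span. She should take long-range helices from both top structures, expecting the second to make up only part of any shortfall. Partners that are reactive or paired elsewhere stay eligible.

If a known or covarying contact appears in neither model, the first thing to try is freeing any forced ends and searching directly for complementarity.

Spend the remaining weeks on three reporters per candidate, with the element altered, the partner altered, and both altered to pair again. Repeat marginal results under competition, and name the partner for which the single changes lower translation and the double change rescues it.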